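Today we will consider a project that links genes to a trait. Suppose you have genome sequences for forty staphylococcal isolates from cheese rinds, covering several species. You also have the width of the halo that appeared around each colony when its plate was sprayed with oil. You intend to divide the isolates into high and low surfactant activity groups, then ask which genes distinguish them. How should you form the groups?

Splitting on halo width could put some of your most active colonies in the low group, and your gene list would inherit the mistake. To make a wide halo, a molecule must travel. Staphylococci make different phenol-soluble modulins, and the less soluble ones seem to remain close to home. You might find genes associated with mobility and credit them with activity.

The solubility explanation is unproven, and we do not know how large the error usually is. So check all forty before you touch the genomes. Grow unsprayed colonies from three independent cultures, and vortex each for 10 seconds in 500 µL of sterile water. Even out the optical densities, pipette 20 µL onto Parafilm, and measure the diameter a minute later. Subtract the diameter of a water drop, then divide by the difference between 1% SDS and water.

Now plot that score against halo width. If they agree, one grouping will serve. Otherwise, retest the exceptions and run two gene comparisons, using drops for recoverable activity and halos for reach.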